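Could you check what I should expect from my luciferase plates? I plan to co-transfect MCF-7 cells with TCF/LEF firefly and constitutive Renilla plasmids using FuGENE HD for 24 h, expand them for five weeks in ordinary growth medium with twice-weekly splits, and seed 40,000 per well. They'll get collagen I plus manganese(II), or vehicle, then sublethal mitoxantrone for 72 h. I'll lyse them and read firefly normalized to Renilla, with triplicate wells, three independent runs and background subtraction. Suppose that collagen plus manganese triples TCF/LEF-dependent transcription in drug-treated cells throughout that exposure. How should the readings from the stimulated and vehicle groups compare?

If these plates missed a real threefold induction despite healthy cells, clean blanks and correct dosing, the step to revisit would be the five weeks between transfection and assay. FuGENE HD delivers the plasmids transiently, ordinary reporter plasmids do not replicate in MCF-7 cells, and ordinary growth medium does not select for integration.

Reporter expression can remain usable for several days, so a short delay would be tolerable. Here, assuming a doubling time of roughly 30–48 hours, the cells undergo about 17–28 doublings. That dilutes the plasmid at least a hundred-thousand-fold, before degradation and silencing are counted. Even thousands of initial copies per cell would leave almost no cells with a functional reporter. Rare spontaneous integrants might give a trace of light, but they are unlikely to support a dependable measurement from 40,000 unselected cells.

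Renilla normalization cannot rescue this, because its plasmid is lost too. Background subtraction leaves two numbers near zero, and dividing them can produce large, negative or deceptively plausible ratios. The warning would be raw Renilla counts close to those of untransfected cells.

Both groups should therefore read at or near background in both channels, with erratic ratios and no reproducible threefold difference, even though the pathway is activated. The remedy is to expand the cells first and transfect about 24 hours before treatment, confirming that Renilla remains well above background after the 72-hour exposure, or to use a selected stable reporter line. A positive control such as CHIR99021 would confirm responsiveness. With the reporter present, the stimulated ratio should approach three times that of vehicle.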